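The mass is right, so the enzyme must have made it: that would be my hasty reading of an oxygenase assay. Yet routinely added iron can replace a peroxide product with an isomer of identical mass, probably by breaking its oxygen–oxygen bond. I would assign the enzyme the wrong function.

My other reading concerns making lysophosphatidic acid with bee venom phospholipase. Some product can lose its radioactive phosphate, probably to a contaminating phosphatase. Because the resulting lipid is unlabelled, the plate still shows one clean radioactive spot.

In both, a trusted step performs a second transformation, and the customary check is blind to it.

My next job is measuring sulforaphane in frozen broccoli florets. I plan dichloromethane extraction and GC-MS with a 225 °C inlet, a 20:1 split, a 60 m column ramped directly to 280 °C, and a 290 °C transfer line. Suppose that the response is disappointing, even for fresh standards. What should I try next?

I am trusting heat merely to move molecules along, when it might also change them. Heat corresponds to the iron or venom preparation, sulforaphane to the vulnerable product, and 3-butenyl isothiocyanate to the unwanted derivative. My signal would fall, and weaker extracts might seem empty. A small peak at the derivative's usual early time would be as falsely comforting as that single spot.

I can't omit heat as I could extra iron, and neither parallel tells me where to reduce it. The particular fact I need is that sulforaphane decomposes during its minutes in the column. My inlet costs under 1% and the transfer line nothing detectable, so both can stay.

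I'll plot m/z 113 over a standard's full run, looking for a broad hump just before sulforaphane. Then I'll hold the oven at 150 °C until elution is complete, allowing well beyond the 14 minutes used for 30 m. The hump should vanish and the response relative to an internal standard should rise.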